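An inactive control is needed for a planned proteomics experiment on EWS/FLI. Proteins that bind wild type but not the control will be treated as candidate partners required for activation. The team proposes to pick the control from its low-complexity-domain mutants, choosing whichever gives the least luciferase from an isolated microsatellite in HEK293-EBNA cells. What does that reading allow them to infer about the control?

Light output depends on both protein and promoter. Inferring general inactivity from one reporter therefore assumes that the loss carries over to other promoters. The mutant DAF breaks this assumption: it is nearly silent on the repeat, matches wild type on native NR0B1 and is partly active in sarcoma cells. Thus a low repeat signal cannot prove inactivity, nor a full native signal full function. A partly active control could retain the very partners being sought. Test candidates on both reporters at comparable protein levels, and choose one resembling an EWS-domain deletion on both.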